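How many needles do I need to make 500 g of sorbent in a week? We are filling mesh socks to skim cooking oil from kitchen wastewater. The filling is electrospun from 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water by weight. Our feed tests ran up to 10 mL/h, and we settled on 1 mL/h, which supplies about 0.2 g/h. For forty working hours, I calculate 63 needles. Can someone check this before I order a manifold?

Your division is right, but one needle may be enough. The figure to revisit is 0.2 g/h. Your tests ended in an unstable band, and on its far side, at 100–150 mL/h, this mixture can spin smoothly from an ordinary needle. Output at the upper end is roughly 25 g/h, making your batch about twenty hours of spinning, plus refills and drying.

You might expect wet spray at that speed, but the usual product is porous microfiber with no beads and better uniformity than yours. The flow probably keeps the outlet from drying, and the polymer may come out of solution in midair as the ethanol evaporates. Support for these numbers is limited to one recipe on one machine, so measure your own output before buying anything.

1. Use a fume hood and a grounded collector, as the full batch releases liters of ethanol. Make sure your pump can hold the pressure. Going past 150 mL/h may stall it.
2. Spin vertically down through a 22 G needle, with 15 kV across 20 cm, at around 25 °C and 40% humidity.
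3. Take ten-minute samples at 1, 10, 30, 60, 100, and 150 mL/h. Carry on through the clogging and interruptions. A cone that has pulled back into the bore, with a continuous jet, is what you want.
4. Weigh the samples after vacuum drying. Yield equals dry mass ÷ (flow × time × polymer mass per solution volume). The chamber walls can take about half at 30 mL/h, and less at full speed.
5. Use electron microscopy to assess width and beading, and section fibers frozen in liquid nitrogen to confirm internal pores.
6. Select the quickest feed that reliably jets steadily and leaves separate fibers without beads.

Multiply that sample's mass by six to get grams per hour. Your needle count is 500 ÷ (40 × that output), rounded up. Keep the mesh socks, because these mats absorb more oil but tear more easily.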